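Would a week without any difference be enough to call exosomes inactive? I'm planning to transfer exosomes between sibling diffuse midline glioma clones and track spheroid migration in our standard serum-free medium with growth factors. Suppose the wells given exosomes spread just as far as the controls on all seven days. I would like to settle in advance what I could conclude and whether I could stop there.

Calling them inactive would mistake a lack of response in untreated cells for a lack of activity altogether. Overlapping curves are what you should expect from simple addition in this system, even after a week. The same concentration of sibling exosomes nevertheless partly restores migration when the recipients have been slowed by GW4869, a drug that reduces their exosome release.

Build that condition in from the beginning:

1. Establish that your inhibitor dose lowers vesicle output and leaves the recipients viable. For spheroids on Matrigel, 10 µM works. Some release will persist, and the amount varies.

2. Divide the spheroids between GW4869 and matching DMSO, then divide each set again so that half receive donor exosomes at 10 µg of protein per mL. Run all four groups at once.

3. Add the treatments again every one to two days, and never wash the inhibitor out to make way for the exosomes.

4. Capture images at plating and daily afterwards. Express migrated area as a multiple of each spheroid's initial area. Look for the drug to slow migration within two to three days.

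5. Subtract the mean for GW4869 alone from the mean for GW4869 plus exosomes. Do the equivalent subtraction for the DMSO pair, and judge both differences against variation between repeats.

The difference under the drug is your measure of rescue. There is no fixed percentage to reach, and wells that remain behind the DMSO controls can still be a positive result.

Such a result speaks only for inhibited cells. GW4869 has wider effects on lipid metabolism, which the preparation might be offsetting, so rescue does not prove that exosomes normally drive migration. Plan on four groups, and hold your verdict until you have read the inhibited pair.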